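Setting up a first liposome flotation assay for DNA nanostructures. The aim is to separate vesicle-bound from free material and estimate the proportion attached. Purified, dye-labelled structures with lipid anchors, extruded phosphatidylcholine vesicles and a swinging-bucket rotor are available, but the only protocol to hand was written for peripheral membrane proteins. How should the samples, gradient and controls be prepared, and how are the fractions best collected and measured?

Keep the protein protocol's layout, but use a buffer that preserves your structures in every layer, typically 5 mM MgCl2 and 150 mM NaCl at pH 7.5. Excess magnesium makes unanchored DNA bind.

Incubate 50 µL of 5 nM structures with 1 mM lipid, including 0.1% of a spectrally distinct fluorescent lipid, for an hour. Adjust to 30% sucrose in 250 µL, then overlay with 200 µL of 25% sucrose and 50 µL of buffer, scaling to your tubes. Spin at about 200,000 g for an hour, or longer in larger tubes, braking gently. Run anchor-free and vesicle-free controls alongside.

Collect five equal fractions from the top and rinse out any pellet. Add detergent to remove scattering, then read both dyes against sucrose-matched standards. Divide the DNA signal in lipid-containing fractions by the total recovered, checking recovery against input.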